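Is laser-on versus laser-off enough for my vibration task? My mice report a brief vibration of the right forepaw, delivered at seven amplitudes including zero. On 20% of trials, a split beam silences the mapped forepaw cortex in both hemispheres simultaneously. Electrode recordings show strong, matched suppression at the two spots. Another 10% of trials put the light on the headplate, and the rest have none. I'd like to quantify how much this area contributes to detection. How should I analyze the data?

The usual approach compares laser-on with laser-off trials, and its flaw appears when only one hemisphere is silenced. That can shift reports toward "no" if the silenced side is opposite the stimulus, or toward "yes" if it is on the same side, probably by unbalancing downstream competition. The apparent deficit then includes a choice bias.

Your beam suppresses both hemispheres together and equally, so that source of bias is absent. Go ahead with laser-on versus laser-off.

1. For each mouse, tabulate the proportion of "yes" responses by amplitude, keeping silencing, headplate and no-light trials separate. Apply the same exclusion rules to all three.

2. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) to each condition, and plot the fits over the observed proportions.

3. Compare headplate trials with no-light trials. They should agree if the mice are not reacting to the light itself.

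4. Subtract the no-light b1 from the silencing b1 within each mouse. This change in sensitivity is your estimate of the area's sensory contribution.

5. Report b0 and false alarms as measures of response tendency. You can give the threshold, −b0/b1, as well, but remember that it moves with both parameters.

6. At each nonzero amplitude, calculate d′ = z(hit rate) − z(false-alarm rate), where z is the inverse standard normal distribution function. Use each condition's own blanks, and correct rates of exactly zero or one consistently.

7. Average the changes across mice and give confidence intervals. A wide interval around zero leaves room for a small real effect.

Published findings on cortical silencing and detection are mixed, so check your own curves before assuming any particular effect. Look closely near threshold, since strong vibrations may remain detectable through residual activity. Limit your conclusion to simple detection, because fine discrimination could depend on this cortex differently.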